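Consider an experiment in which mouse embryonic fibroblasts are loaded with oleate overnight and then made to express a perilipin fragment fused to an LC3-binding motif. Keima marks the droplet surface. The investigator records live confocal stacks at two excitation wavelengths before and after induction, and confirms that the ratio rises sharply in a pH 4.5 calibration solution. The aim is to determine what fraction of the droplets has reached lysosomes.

A pH reporter measures location reliably only while the destination stays acidic. Lysosomes forced to take up droplets can lose acidity, making the assay least sensitive where delivery is greatest. With a pKa near 6.5, Keima is about three quarters converted at pH 6 and half converted at pH 6.5. Calibration at pH 4.5 says nothing about whether loaded lysosomes reach that value.

Begin with a baseline adaptor that lacks LC3 binding and is equally expressed, because the perilipin fragment can itself promote storage. Segment the sum of both channels and obtain I560/I440 after background subtraction. Use the 99th percentile in neutralized cells as the threshold throughout, and display complete distributions.

The essential step is to measure sensitivity in the loaded lysosomes themselves. Image tagged LAMP1 and a neutral lipid stain in distinct channels, and classify droplets as enclosed or free in three dimensions. LysoTracker is unsuitable for this because it also needs acid. Within each condition, determine the above-threshold fraction for enclosed droplets (s), free droplets (b) and the whole population (p). The fraction in lysosomes is then (p − b)/(s − b).

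As s approaches b, this estimate becomes unstable and enclosure counts should replace it. Uniformly high s justifies simple thresholding. Without enclosure data, the result must be called an acidified fraction.

Next, compare the pH around enclosed droplets using standards from pH 4.5 to 7.5, avoiding brightness corrections that presume full acidity. Starvation cannot settle the matter, since it boosts both autophagy and acidification.

Finally, test for exocytosis. Measure LAMP1 on unpermeabilized cells, and triglyceride in cells and serum-free medium at about six hours. Lysosomal secretion should vanish on deleting TRPML1 or SYT7. Where export occurs, images capture present residence and understate cumulative delivery.

These precautions rest mainly on artificial tethering and uncalibrated dyes. They need local validation and may be unnecessary for basal lipophagy.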